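What should you add when an experiment underperforms? Sometimes you should subtract. When ketones in river organic matter are chemically labelled for detection, a big excess of reagents yields less label than a moderate dose, for reasons still unknown.

Likewise, when transfer RNA is caught on beads and digested there in a small volume, doubling an adequate quantity of beads can more than halve the signal, possibly by impeding digestion. Both procedures have a best dose that a cautious worker can easily exceed.

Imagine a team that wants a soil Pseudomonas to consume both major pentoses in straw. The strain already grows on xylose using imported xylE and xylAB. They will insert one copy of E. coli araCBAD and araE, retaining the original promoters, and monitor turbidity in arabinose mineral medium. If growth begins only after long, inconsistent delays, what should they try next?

Here too, something has been supplied in case it is needed, and may already be excessive. The AraE transporter, like the spare beads, is meant to catch more material. If it burdens the cells instead, a sound set of enzymes will look feeble.

This can happen in the related P. taiwanensis with a XylE-containing xylose module, where even one natively regulated araE copy can impair arabinose growth, probably by making too much protein, and araCBAD alone serves well. Evidence across laboratories is mixed, so the soil strain needs its own test. Before installing stronger promoters, the team should rebuild without araE and its promoter, and compare lags and rates among independent clones of both designs for up to a week. They should also sequence isolates from separate late cultures, and remove any cassette gene that repeatedly turns up broken.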